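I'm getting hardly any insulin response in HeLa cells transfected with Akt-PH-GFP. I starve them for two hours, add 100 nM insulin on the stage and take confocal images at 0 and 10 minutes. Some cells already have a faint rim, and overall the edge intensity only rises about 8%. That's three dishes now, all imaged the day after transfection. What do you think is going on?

My best bet is that basal PI3K activity is still high, and your measurement is underestimating an already modest response. HeLa cells respond to insulin, but often less visibly than you'd hope. These are the causes I'd consider, in order:

1. Starvation is incomplete. The faint rim fits this, although ruffles can look similar. Rinse twice and starve for four to six hours in serum-free medium with 0.1% BSA, or overnight if the cells tolerate it.

2. You're missing the peak. Recruitment often peaks within two to five minutes and then declines. Record two minutes of baseline, then image every 15 to 20 seconds for ten minutes, at 37°C with focus lock.

3. Edge intensity is diluting the change. The membrane is much thinner than your optical resolution, so edge pixels include plenty of cytosol. Measure the background-subtracted membrane to cytosol ratio, or simply cytosolic depletion, normalized to each cell's baseline.

4. Expression is too high. Excess probe masks the recruited fraction, so choose the dimmest usable cells and try a quarter to half as much DNA.

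5. The insulin is weak or mixing poorly. The dose is ample, but use a fresh aliquot and add it as a generous volume of warm 2x to 5x solution containing BSA.

To tell these apart quickly, run one time course with longer starvation and fresh insulin. At ten minutes add 50 to 100 ng/mL EGF, then five minutes later add 100 nM wortmannin. A good response to EGF alone points to the insulin or your cells' sensitivity to it. Also add wortmannin to an unstimulated dish starved your usual way. If the rim disappears, it reflects basal PI3K activity.

If translocation stays weak, blot for phospho-Akt Ser473 at 0, 5 and 10 minutes. A strong increase means the imaging is limiting, and TIRF should help. A weak one means I'd try another HeLa stock or MCF-7 cells.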